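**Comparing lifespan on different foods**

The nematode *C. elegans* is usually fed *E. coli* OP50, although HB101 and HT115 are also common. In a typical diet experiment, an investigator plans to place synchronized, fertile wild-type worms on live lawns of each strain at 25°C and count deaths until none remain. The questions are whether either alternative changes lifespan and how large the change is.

The choice of test should follow the expected timing of deaths. In this setting, HB101 and HT115 prolong average life by about 15%, but have little influence on mortality after the first ten adult days.

Survival tests of the logrank family calculate U = Σw(O − E), where O and E are one group's observed and expected deaths at each time. Logrank sets w to 1, allowing later deaths to obscure an early advantage completely. The Gehan form of the generalized Wilcoxon test sets w to the total number at risk, so the early advantage stands out. The price is reduced sensitivity to late effects, which is why both results belong in the report.

Neither P value measures size, and a nonsignificant logrank result does not imply a small effect. Give Kaplan-Meier means and ages at 75% mortality, and judge magnitude from a confidence interval for the difference in means.

For this experiment, the investigator should designate Wilcoxon as the primary test before the first plate is scored.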